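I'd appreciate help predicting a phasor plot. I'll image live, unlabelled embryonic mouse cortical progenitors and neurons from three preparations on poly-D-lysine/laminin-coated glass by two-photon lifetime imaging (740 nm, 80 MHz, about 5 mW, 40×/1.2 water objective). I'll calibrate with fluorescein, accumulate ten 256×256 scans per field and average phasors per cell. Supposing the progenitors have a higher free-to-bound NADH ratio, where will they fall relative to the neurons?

The positions follow from the lifetimes of the two NADH pools. At 80 MHz, free NADH, at about 0.4 ns, lies on the universal semicircle near g = 0.96, s = 0.19. Bound NADH, at roughly 2 to 3.4 ns depending on its partners, lies between about (0.50, 0.50) and (0.26, 0.44). Mixtures fall along the line joining the free and bound positions, weighted by the photons each contributes. Fluorescein calibration, using its known lifetime of about 4 ns at alkaline pH, places both cell types on these coordinates.

Repeated scanning could bleach NADH or disturb metabolism. To reverse the ordering, however, it would have to shift one cell type selectively by more than the natural difference. About 5 mW at 740 nm, spread over ten raster scans, is a mild exposure for two-photon NADH imaging, so a shift that large is unlikely. Comparing intensity and phasor position between the first and last few scans would reveal any drift without additional imaging.

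Other fluorophores could also contribute, since 740 nm excites flavins and NADPH. A usual blue emission filter, around 440 to 480 nm, excludes most flavin light. NADPH remains and may affect the size of the separation, but nothing here suggests a difference large enough to overturn it. The thin coating should contribute little within cell masks.

The progenitors should therefore fall to the right of the neurons and somewhat lower, at higher g and lower s, closer to the free NADH position and with a shorter phase lifetime. Both groups should lie inside the semicircle along approximately the same free-to-bound line, with the neurons nearer the bound end. The clusters may overlap, and because bound NADH is brighter, their positions reflect intensity fractions rather than concentration ratios directly.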